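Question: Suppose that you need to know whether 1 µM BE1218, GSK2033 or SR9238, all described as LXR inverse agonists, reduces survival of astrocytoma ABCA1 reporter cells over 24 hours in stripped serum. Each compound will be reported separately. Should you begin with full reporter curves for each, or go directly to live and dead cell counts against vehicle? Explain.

Model answer: Three relatives appear under one label, which can conceal opposite actions, probably through differences in coregulator recruitment. That causes errors when a conclusion relies on their acting alike. On present, limited evidence, BE1218 partially activates this reporter while the other two suppress it, so a pooled "suppressor" group would mislead.

That divergence may well occur in these wells. However, survival is counted directly for each compound, and the count stands whichever way ABCA1 moves. Reporter curves could not change the answer. Go directly to the counts, using replicate wells and matched solvent, and compare each compound with vehicle at 24 hours.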